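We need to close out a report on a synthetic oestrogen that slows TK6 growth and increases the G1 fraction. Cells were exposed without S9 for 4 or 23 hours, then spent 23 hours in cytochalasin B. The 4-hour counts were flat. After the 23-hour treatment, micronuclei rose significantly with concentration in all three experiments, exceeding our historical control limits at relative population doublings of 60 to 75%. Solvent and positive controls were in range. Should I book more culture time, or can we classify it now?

You can classify it now as positive for micronucleus induction in TK6 cells without metabolic activation.

With an oestrogen that holds cells in G1, the result to distrust would be a negative. Oestradiol can escape detection after about a day of treatment, even with recovery and substantial toxicity. Had both your schedules been flat, I would have asked for 48 hours of exposure followed by 23 hours in cytochalasin B before accepting that.

Your 23-hour treatment has already detected the effect, however. The increase is reproducible, significant, related to concentration and outside the historical range, and it occurs at acceptable toxicity. A longer treatment would not change the call, and the flat 4-hour result does not cancel it.

Prepare the report in the ordinary way. Tabulate micronucleus frequencies and relative population doubling by concentration for both schedules, and include the concurrent controls, historical limits and statistics. State the exposure and recovery times, and identify the lowest concentration with a clear response. This question needs no further cultures.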